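Dear colleague,

Gait analysis is meant to tell us how well a mouse with a compressed spinal cord can move. But mice that swim better can walk with shorter, wider steps, probably because they are guarding against pain. The more sensitive group then looks weaker.

Scanning ion-conductance microscopy is meant to measure height with a hovering pipette. The pipette sits closer to strongly charged surfaces, making them look low and inflating the thickness of weakly charged layers on top. In both methods, an incidental property is recorded as the one we wanted.

That brings me to your plan.

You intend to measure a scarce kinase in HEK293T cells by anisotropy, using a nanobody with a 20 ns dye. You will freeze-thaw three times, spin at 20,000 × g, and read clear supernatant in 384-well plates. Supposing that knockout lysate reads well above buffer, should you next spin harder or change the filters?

Slow tumbling is your short stride, and binding is only one explanation for it. Like pain or surface charge, something else in the sample may move the reading. You would see apparent kinase in the blank and might accept a needlessly poor assay. Happily, you can remove the likely contributor instead of changing instruments.

I would try digestion first. DNA and RNA remain in clear freeze-thaw supernatant and are the leading suspects, although viscosity is only their probable means of action. Include 5 mM MgCl2, omit EDTA, and give a Benzonase-type nuclease 90 minutes at 37 °C before spinning. Keep a control without enzyme, increase the dose until the background stops falling, and blot to confirm that the kinase survives. Only then investigate any remaining offset with probe-free lysate, and settle on a detection limit.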